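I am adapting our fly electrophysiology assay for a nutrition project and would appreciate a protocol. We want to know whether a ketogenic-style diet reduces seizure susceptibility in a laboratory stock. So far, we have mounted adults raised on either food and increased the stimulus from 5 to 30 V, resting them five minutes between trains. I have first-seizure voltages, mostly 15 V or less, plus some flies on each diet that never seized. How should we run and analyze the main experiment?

Test each diet under two schedules. Unsuccessful weak trains can apparently protect flies from later seizures despite five-minute rests, so treating non-responders as having thresholds above 30 V could mislead you. The evidence is sparse and concerns differences between genotypes. Whether diet alters the protection is something you must check.

1. Pilot a high start in fresh flies, comfortably above typical responder thresholds. For you, 20 V looks reasonable. Try this before lengthening pulses.
2. Within each diet, randomize flies to 5, 10, 15, 20, 25, and 30 V or to 20, 25, and 30 V. Use each animal once.
3. Give 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, ending at the first seizure. Monitor giant fiber responses with single pulses so that failed preparations are not counted as resistant.
4. Include additional high-start flies that first spend 15 minutes mounted, matching the delay on the longer schedule.
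5. Take the fraction seizing as your main result, comparing diets within each schedule by Fisher's exact test.
6. Calculate D = (test diet − standard diet, low start) − (test diet − standard diet, high start). Its approximate standard error is √Σ[p(1−p)/n], where p and n are the fraction seizing and size of each of the four groups. With twenty flies apiece, expect a 95% interval of roughly ±40 percentage points.
7. Describe low-start responders' voltages separately, as a selected subset. The high start cannot resolve thresholds below 20 V.

Fewer seizures on the test diet under both schedules would support reduced baseline susceptibility. A benefit seen only with the low start would suggest an altered response to earlier stimulation, unless waiting alone reproduces it. Fit censored thresholds, or return to one schedule, only if the two schedules demonstrably agree within each diet.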